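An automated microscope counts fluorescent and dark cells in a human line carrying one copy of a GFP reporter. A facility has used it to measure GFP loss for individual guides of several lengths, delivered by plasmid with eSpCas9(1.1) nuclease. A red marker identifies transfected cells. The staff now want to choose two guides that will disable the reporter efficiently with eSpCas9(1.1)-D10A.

Let t be the transfected fraction, b the background dark fraction, and p the probability that a transfected cell loses GFP through editing. With low background and similar growth among cells, the dark fraction is K ≈ b + tp. Therefore p ≈ (K − b) / t.

With nuclease, p depends on both HNH and RuvC cutting at one site. With paired D10A, it depends on HNH cutting at two sites and on how those nicks are repaired. A low nuclease value could reflect poor RuvC cutting, which D10A never needs, and it omits any help from a partner. These explanations are unproven, but the first probability does not determine the second. Weak guides, including lengthened or shortened ones, can therefore make good pairs, although some will not.

It follows that p must be measured for the pairs themselves. Transfect all opposite-strand, PAM-out pairs within roughly 100 bp with the nickase, in independent triplicates, alongside non-targeting and single-guide controls. Image t around day 3 and K around day 10. Rank by p, rejecting only guides whose pairs all clearly fall behind.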